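Can a stain be real and still mislead? In brown fat from cold-exposed mice, the macrophage marker F4/80 also labels dendritic cells. These probably supply most of the dividing cells that it marks, so macrophage division is overstated. Any shared marker pools the behaviour of its carriers.

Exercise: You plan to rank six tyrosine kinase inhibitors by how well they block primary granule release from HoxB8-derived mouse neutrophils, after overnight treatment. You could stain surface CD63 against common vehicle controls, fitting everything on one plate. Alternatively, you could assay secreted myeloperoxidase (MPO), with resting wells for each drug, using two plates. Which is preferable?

Solution: The first design also trusts one marker to report one source. CD63 corresponds to F4/80, primary granules to macrophages, and other CD63-bearing vesicles to dendritic cells. Probably because of those vesicles, CD63 can fall by only half when MPO release stops entirely. Limited evidence shows this for one pathway but not another, so the best inhibitor could rank midway.

Take the second design. Its paired wells matter because disrupted kinase signalling can lower resting CD63, which common controls count as inhibition. Measure MPO by ELISA, exclude toxic drugs, and calculate inhibition as 100 × (1 − treated rise / vehicle rise), taking each rise from its own baseline. Rank on the mean of at least three experiments.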